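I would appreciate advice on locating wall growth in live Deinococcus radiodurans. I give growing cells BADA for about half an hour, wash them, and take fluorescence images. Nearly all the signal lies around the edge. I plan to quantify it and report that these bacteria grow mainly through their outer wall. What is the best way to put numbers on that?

Your edge-only signal is what BADA gives in this species even while septa are growing. They remain essentially unlabeled, so intensity would mislead you.

Add Nile Red for the pulse's final 15 minutes, wash, and verify that the septa appear only in red. Image samples immediately and one doubling later, choosing newly separated pairs. Compare one starting cell's green wall and red-only septum with the corresponding lengths around a daughter pair, omitting its new septum. Whichever stretch lengthens has grown, and you should expect both to do so.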